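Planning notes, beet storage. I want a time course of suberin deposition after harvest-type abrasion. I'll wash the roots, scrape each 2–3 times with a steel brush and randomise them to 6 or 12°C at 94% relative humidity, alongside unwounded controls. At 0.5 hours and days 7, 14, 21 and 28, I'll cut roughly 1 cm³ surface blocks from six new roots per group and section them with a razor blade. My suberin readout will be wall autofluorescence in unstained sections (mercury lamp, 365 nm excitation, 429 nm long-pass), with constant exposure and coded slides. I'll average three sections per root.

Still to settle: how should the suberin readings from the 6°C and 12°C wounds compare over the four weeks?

Let's start with what drives the signal. Wound sealing needs enzymes to make and polymerise new wall material, and a six-degree drop should slow that roughly twofold, possibly more. At 94% humidity, we expect both groups to stay moist enough to heal.

Now, what else glows? Lignin fluoresces under these settings, as do suberin's aromatic domain and the ferulate already in beet walls. Our 0.5-hour samples and unwounded roots establish the background, but wound lignin could be a substantial part of the increase. To reverse our comparison, though, lignin would have to rise with warmth while suberin fell, or accumulate preferentially in the cold. That is unlikely, because both belong to the same temperature-dependent healing response. It limits how specifically we can name the signal, while leaving the ranking intact.

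So we expect similar low readings at 0.5 hours, followed by an earlier, stronger rise at 12°C. The gap should probably be clear by about day 14, with a fairly continuous fluorescent band beneath the wound by days 21 to 28. At 6°C, we expect weaker, patchier fluorescence that still lags at day 28, while unwounded roots change little. We can run this as planned, adding a Sudan stain on a few sections if we want to attribute the band specifically to suberin.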